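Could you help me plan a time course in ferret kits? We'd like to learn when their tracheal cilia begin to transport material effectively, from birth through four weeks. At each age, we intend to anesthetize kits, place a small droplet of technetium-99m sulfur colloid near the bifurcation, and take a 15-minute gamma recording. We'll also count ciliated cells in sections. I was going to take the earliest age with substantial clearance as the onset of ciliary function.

That could date the onset too early. Ferrets can clear tracer through breathing, so a kit with few working cilia may still give a convincing curve. Since laboratories report differing results, begin with a pilot.

1. Take your oldest kits and an age at which sections show very few ciliated cells. Image some of each under anesthesia and others immediately after euthanasia.
2. For the euthanized kits, deliver the droplet just after death, maintain 37°C, and have the camera running within about half a minute.
3. Leave the stomach out of the counts, calculate the percentage of starting activity lost, and fit its slope over five minutes.
4. Confirm that the older kits keep most of their clearance after death. If they don't, address chilling, delays and cannula damage, and give up postmortem imaging if that fails. If sparsely ciliated kits clear after death, look for spreading liquid or beating cilia.

Live imaging will serve if the sparsely ciliated kits barely clear while breathing. If they clear well until breathing stops, run every age after euthanasia, without subtracting a newborn baseline, and date the onset from the rise in those slopes.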